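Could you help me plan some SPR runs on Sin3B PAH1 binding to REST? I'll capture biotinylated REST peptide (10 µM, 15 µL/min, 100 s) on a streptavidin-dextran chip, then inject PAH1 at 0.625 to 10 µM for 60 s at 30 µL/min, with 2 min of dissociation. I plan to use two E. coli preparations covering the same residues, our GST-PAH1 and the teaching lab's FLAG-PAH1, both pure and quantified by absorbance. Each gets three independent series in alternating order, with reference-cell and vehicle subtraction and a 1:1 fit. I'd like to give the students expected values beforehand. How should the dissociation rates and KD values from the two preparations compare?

A 1:1 fit assumes that each analyte particle holds on to the surface through one site. FLAG is a short peptide that should leave PAH1 monomeric, but GST forms a stable dimer, so at your concentrations GST-PAH1 carries two PAH1 domains.

That matters if both domains can reach a REST peptide at once, and here they very likely can. Loading at 10 µM for 100 s should nearly saturate the streptavidin, leaving peptides close together on flexible dextran. When one domain lets go, its partner holds the dimer in place long enough for it to rebind. Reference subtraction and alternating the order cannot remove this avidity.

Tell the students to expect slower dissociation and a lower apparent KD from GST-PAH1. The gap could be severalfold to orders of magnitude, but its size depends on peptide density and cannot be predicted. The GST curves will probably show a slow tail, fit the 1:1 model poorly and remain above baseline after 2 minutes, so you will need regeneration between injections. FLAG-PAH1 should give the better estimate of the true single-site affinity, although its dissociation may be fast enough to require a steady-state fit.

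If you want matching values, cleave off and remove the GST, or immobilise each PAH1 protein and inject the monomeric peptide. Alternatively, make the difference the lesson by adding a very sparsely loaded flow cell, where the GST values should move towards the FLAG values.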